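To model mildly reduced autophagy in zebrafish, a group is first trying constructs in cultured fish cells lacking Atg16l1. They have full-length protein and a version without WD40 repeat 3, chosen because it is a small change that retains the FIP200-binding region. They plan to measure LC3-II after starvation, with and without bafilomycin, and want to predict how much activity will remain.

Predicting from deletion size could greatly overestimate activity. Bafilomycin preserves only LC3-II already made, so flux equals loading-normalized LC3-II with drug minus without. Production needs functional Atg16l1, and one missing repeat breaks its propeller, potentially disabling even the retained FIP200 site. Both terms then approach knockout levels. Whole-domain removal leaves no broken remnant and should be milder, although induction may lag by hours and basal degradation may fall. Therefore, add that construct, follow flux across 12 hours, and assay basal turnover separately. Mammalian findings are limited and mixed, so verify this ranking in fish.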